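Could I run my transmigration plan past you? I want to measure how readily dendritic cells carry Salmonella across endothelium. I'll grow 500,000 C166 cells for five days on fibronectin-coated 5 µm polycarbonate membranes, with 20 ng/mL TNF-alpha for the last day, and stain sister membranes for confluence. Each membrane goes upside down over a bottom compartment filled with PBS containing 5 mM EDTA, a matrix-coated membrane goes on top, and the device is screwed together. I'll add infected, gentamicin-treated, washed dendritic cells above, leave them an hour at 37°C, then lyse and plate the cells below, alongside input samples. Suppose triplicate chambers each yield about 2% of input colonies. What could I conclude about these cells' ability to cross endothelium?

Colonies from the lower compartment show that viable bacteria arrived there. Reading them as transendothelial migration requires the monolayer to remain a barrier throughout the hour, and the sister membranes establish confluence only before assembly.

The important risk is the collection buffer. Inverting the membrane puts the endothelial cells directly against PBS containing 5 mM EDTA. Their junctions depend on calcium-bound VE-cadherin, and their attachment to fibronectin depends on integrins that need divalent cations. This buffer is essentially a cell-detachment solution, and at 37°C it typically opens junctions within minutes, with rounding and lifting following well within an hour. Medium above is unlikely to rescue them. It supplies roughly 2 to 3 mM calcium and magnesium combined, arriving through pores, while the cells face a reservoir of excess chelator. EDTA diffusing upward could also impair the dendritic cells' own adhesion.

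The monolayer will therefore probably be gapped or partly shed for most of the assay. Dendritic cells would still have to negotiate the matrix and 5 µm pores, so a low recovery does not demonstrate an intact endothelium. Bacteria released from dying cells could also pass through and be plated. Even a small leak could account for 2%, and agreement among triplicates would be expected because every chamber receives the same treatment.

The result would show that about 2% of input colony-forming units reached the bottom, but would not establish an ability to cross intact endothelium. The lower compartment should instead contain medium with calcium and magnesium, with EDTA used only afterwards to recover cells, once the membranes are removed. Barrier integrity should be checked in assembled chambers after the full hour, using junction staining and fluorescent dextran leakage against a membrane without endothelium. Treating the collected cells with gentamicin and washing before lysis would restrict the count to intracellular bacteria.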